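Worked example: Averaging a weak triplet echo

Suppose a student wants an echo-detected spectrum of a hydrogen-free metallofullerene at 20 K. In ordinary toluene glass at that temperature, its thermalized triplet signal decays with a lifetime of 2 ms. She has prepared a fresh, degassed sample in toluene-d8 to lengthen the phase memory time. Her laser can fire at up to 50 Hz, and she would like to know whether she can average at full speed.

The natural first move is to calculate the repetition rate from the lifetime already known, and here that is correct.

Solvent deuteration can lengthen a triplet lifetime noticeably, even for a molecule without hydrogen, when the total decay rate is only a few per second. Intrinsic and matrix rates add, and the part removed by deuteration may be of order 1 s⁻¹. This student's triplet, however, decays at 500 s⁻¹. Subtracting 1 s⁻¹ would change its lifetime by 0.2%. The size of the solvent term is not well established, but even several times that amount would have no bearing on her choice. She can use 2 ms as it stands and follow the ordinary procedure.

First, she decides what fraction r of the triplets may remain when the next flash arrives. A common choice is 0.01.

Second, she evaluates f ≤ 1/[τ ln(1/r)]. With τ = 0.002 s and ln(100) = 4.6, the limit is a little under 110 Hz.

Third, she compares that limit with her equipment. At 50 Hz the flashes are 20 ms apart, which is ten lifetimes. The surviving fraction is exp(−10), or less than 0.01%, so the full laser speed is acceptable.

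Fourth, she places the echo sequence shortly after the flash, while the spin polarization is still strong, and makes the routine comparison of signal per shot at 50 and 25 Hz. Agreement means she can start the field sweep. A difference would send her to check sample heating or a change in pulse energy with firing rate.

Finally, she records the solvent, temperature and repetition rate with the spectrum, noting that the 2 ms value came from protonated toluene. She needs neither an extra timing margin nor a new lifetime determination before averaging at 50 Hz.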